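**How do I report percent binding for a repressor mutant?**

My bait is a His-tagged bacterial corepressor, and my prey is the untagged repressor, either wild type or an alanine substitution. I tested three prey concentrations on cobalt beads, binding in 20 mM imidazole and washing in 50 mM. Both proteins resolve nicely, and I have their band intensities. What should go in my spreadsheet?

**Best answer:** Provided bait input, bead volume, washing and loading were constant, use these formulas at each concentration:

Bound prey = prey with bait − prey without bait

Percent binding = 100 × bound mutant / bound wild type

Work in pmol, using same-gel standards for each protein. You need no-bait samples for both variants at all three concentrations, and a sample with bait only.

Resist dividing by eluted bait. Those washes can strip it from cobalt, and a bound partner sometimes helps it stay. Division then inflates your mutant's score by the factor (bait recovered with wild type / bait recovered with mutant). Calculate both versions to see how much this matters.

How widespread this is remains unknown, so chart your own bait recovery across independent experiments and publish it alongside. If it stays at the bait-only level apart from noise, normalizing is fine. If it climbs only with wild type, skip normalization and count the climb as supporting evidence of binding.

These percentages are not affinities. Confirm the defect by capturing the repressor on its operator DNA, although the magnitude may differ.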